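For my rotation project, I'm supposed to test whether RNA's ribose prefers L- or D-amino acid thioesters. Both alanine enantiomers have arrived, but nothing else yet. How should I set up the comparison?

Run the L- and D-alanine thioesters in separate, otherwise identical reactions with one simple substrate, and compare their initial rates of ester formation. I would start with uridine, which is cheap, soluble and easy to follow by NMR. Its diol reacts much like an RNA end, and its 5′-hydroxyl barely competes, so it needs no protection. Avoid UMP, AMP and similar nucleotides as your main substrate, because their free phosphate can strongly suppress acylation, probably by raising the diol's pKa. That may not hold everywhere, so check with one UMP reaction alongside.

If what arrived is free alanine, you first need the thioesters. The easiest route is to buy both Boc-alanines, couple each to ethanethiol with EDC in a fume hood, and deprotect with acid. Keep the coupling cold and the base minimal to limit racemisation, make the same salt of each, and check enantiomeric purity by chiral HPLC. Also order uridine, a little UMP, MES, heavy water and an NMR standard such as DSS.

A reasonable starting point is 20 mM uridine and 200 mM thioester in 200 to 500 mM MES at pH 6.5 and room temperature. Dissolve the donors fresh, measure their concentrations by NMR, and set the pH after mixing, because a mismatch of 0.1 unit can mimic a modest preference. Run triplicates plus blanks without uridine, measuring ester, remaining donor and pH at about 0.5, 1, 2, 4, 8 and 24 hours. Sum the 2′ and 3′ esters, since they interconvert. If signals overlap, quench aliquots to pH 3 and use HPLC at 260 nm.

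The most convincing control is the mirror-image nucleoside, so order a little L-uridine now. Any real preference must reverse by the same factor, whereas a bad donor batch will lag with both. Early rates tell you about selectivity of formation, while late yields also reflect ester hydrolysis.

Don't be surprised if the preference is small. A nucleoside lacks the stacking and helical shape of RNA, so follow up with a short labelled duplex at a few micromolar, analysed on an acidic denaturing gel. Try a bulkier amino acid such as leucine too before drawing a general conclusion.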